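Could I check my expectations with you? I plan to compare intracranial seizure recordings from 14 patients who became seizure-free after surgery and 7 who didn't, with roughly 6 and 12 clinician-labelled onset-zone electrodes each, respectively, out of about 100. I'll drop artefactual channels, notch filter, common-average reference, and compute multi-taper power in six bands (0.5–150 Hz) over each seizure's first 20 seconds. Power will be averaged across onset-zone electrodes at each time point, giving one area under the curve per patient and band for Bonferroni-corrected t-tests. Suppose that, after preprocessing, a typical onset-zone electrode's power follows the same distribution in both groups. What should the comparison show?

Let's follow one electrode through. Averaging across electrodes and integrating over time are both linear, so the expected area is the same whether we average 6 or 12. Summing would double it, but we aren't summing.

What does change is the scatter. With independent electrodes, the seizure-free patients' areas would have twice the variance. Taking single-electrode variance as 1, the group difference has variance 1/(6×14) + 1/(12×7), about 0.024, whereas a pooled t-test assumes about 0.030. That overstates the standard error by roughly 12%, which is mildly conservative, and correlation between neighbouring electrodes shrinks the discrepancy. Skewed power can disturb small-sample p-values somewhat, but it doesn't separate the expected means.

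We might also worry about the reference. If onset channels shared one waveform, the common average would subtract roughly 6% of its amplitude in one group and 12% in the other, leaving about 88% versus 77% of the power. But our supposition is equality after preprocessing, so that effect is already included.

We should therefore expect overlapping groups and no significant difference in any band. Using Welch's test at 0.05/6, about 0.008, the chance of any false positive is roughly 5% or less. The unequal electrode counts won't manufacture a power difference.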